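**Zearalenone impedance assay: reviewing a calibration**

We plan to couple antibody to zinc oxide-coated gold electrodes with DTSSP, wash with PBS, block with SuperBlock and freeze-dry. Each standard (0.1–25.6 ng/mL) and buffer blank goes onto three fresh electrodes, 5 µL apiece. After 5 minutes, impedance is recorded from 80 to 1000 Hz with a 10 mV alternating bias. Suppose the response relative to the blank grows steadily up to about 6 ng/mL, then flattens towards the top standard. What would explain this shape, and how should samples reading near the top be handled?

If this assay gave you a wrong answer despite good blanks and triplicates, I would first ask whether something other than binding had shaped the curve. A freshly wetted electrode can drift as its coating rehydrates. But every standard and blank has a fresh electrode and the same five minutes, so shared drift largely cancels. To create this plateau, drift would have to vary with toxin concentration and rival the binding signal. That is unlikely, and a 10 mV excitation should disturb the surface very little.

The blanks also cannot show that the surface has run out of binding sites, and that is much more plausible. At 6 ng/mL, zearalenone is about 19 nM, or roughly 100 fmol per drop. A few square millimetres of antibody coating would offer roughly tens to a hundred femtomoles of active sites, and antibody affinities are commonly nanomolar. Both estimates fit flattening in this region. The likeliest wrong answer would therefore come from assigning a precise concentration to a plateau reading, where 10 and 100 ng/mL could look alike.

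I would read the shape as ordinary saturation of the immobilised antibody. Fit a saturating curve, such as a four-parameter logistic, and quantify only on the rising part, up to about 6 ng/mL. Report samples near the top as above that range, then dilute them, say tenfold and fiftyfold, in the calibration buffer and rerun them on fresh electrodes. Multiply the in-range results by their dilution factors and check that they agree.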